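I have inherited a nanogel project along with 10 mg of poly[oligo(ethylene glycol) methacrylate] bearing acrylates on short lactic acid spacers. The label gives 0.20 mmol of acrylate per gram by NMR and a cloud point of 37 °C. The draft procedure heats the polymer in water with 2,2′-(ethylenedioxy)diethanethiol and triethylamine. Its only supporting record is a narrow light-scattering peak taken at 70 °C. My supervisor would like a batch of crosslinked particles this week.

The only measurement was made above the cloud point, where this polymer forms particles whether or not it has crosslinked. With the reagents supplied in water, those particles may well dissolve on cooling. The likely reason, though unproven, is that little dithiol or amine ends up inside them. I cannot rely on extra dithiol soaking in afterward either.

I will instead combine everything in tetrahydrofuran (THF) before any particles exist. My 10 mg contains 2.0 µmol of acrylate and needs 1.0 µmol of dithiol, or 0.18 mg. I will dissolve it in 20 mL of THF, add 0.18 mL of a 1 mg/mL dithiol stock in THF, and finish with catalytic triethylamine. Straight away, I will drip this into 60 mL of deionized water at 70 °C, stirring hard, and keep it hot and vented in the hood for two hours.

The batch passes only if it swells at 20 °C, still scatters well above background and contracts on rewarming. Otherwise I will repeat the NMR and adjust the dithiol and amine.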